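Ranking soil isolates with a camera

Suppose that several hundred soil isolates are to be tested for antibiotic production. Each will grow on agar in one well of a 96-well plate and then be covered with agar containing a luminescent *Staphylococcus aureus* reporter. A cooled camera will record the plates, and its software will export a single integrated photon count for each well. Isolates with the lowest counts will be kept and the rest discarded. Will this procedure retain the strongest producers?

It may lose some of them. Under an agar overlay, certain potent producers, including tyrothricin-producing *Brevibacillus parabrevis*, leave a glowing rim of surviving reporter cells. Once the software adds up all the pixels in a well, the camera is doing the same job as a plate reader, and a dark centre with a bright edge can be scored as inactive. This reporter gives markedly more wrong calls in agar than in broth, so the most valuable change is to deliver it as a liquid suspension.

1. Grow the isolates on agar in triplicate wells for seven days at 30°C. Include known producers and a fast-growing nonproducer, and reserve wells for reporter alone and for reporter-free blanks.
2. Dilute the reporter to 5 × 10^5 CFU/mL in nutrient broth. Add 100 µL to each well, giving the blanks sterile broth instead.
3. Record the light at 24 and 48 hours, and save the images. The later reading catches additional producers, although the controls may separate less clearly.
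4. Calculate the cutoff as the blank mean plus four standard deviations of the blanks. Accept only wells at or below it, since co-culture can raise or lower the signal without any antibiotic.
5. Retest each hit independently, for example by looking for an inhibition zone. Allow for about half failing to give one, a disagreement that could arise from either test.

A change of reporter reopens the choice of format. With *Escherichia coli* Xen14, for instance, agar and broth have similar error rates. Any new combination should therefore be tried both ways on known strains, including a producer of a hydrophobic antibiotic, with the images checked for rims.

For these soil isolates, add the *S. aureus* in broth, check that the camera puts known producers at background and the nonproducer well above it, and send the dark wells' isolates for retesting.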